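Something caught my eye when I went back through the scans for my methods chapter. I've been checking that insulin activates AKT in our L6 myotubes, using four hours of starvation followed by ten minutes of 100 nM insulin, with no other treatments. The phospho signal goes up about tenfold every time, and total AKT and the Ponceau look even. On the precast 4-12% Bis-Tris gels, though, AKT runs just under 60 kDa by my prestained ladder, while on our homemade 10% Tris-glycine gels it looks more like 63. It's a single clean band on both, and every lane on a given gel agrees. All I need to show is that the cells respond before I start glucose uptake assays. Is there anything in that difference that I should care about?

No, that difference is nothing to worry about, and you can go ahead with the glucose uptake assays. Prestained markers carry dyes that make them migrate differently in different buffer systems, so a shift of a few kDa between Bis-Tris and Tris-glycine gels is routine. Manufacturers often publish separate apparent sizes for each system, and it's worth checking that you've labelled your scans with the matching set. AKT is about 56 kDa by sequence and normally runs near 60, so both of your estimates fit.

The evidence that matters is a single clean band, even total AKT and Ponceau, and a reproducible tenfold rise in phosphorylation. That is a convincing insulin response, and it needs no extra controls or repeat gels.

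For the chapter, give the gel type, running buffer, ladder, antibodies and phosphorylation site, and say that AKT migrated at approximately 60 kDa. Mark the actual ladder positions on each figure, and calculate phospho over total relative to the unstimulated control on the same blot.

For uptake, keep your four hour starvation and 100 nM insulin, but extend the stimulation to 20 to 30 minutes so that GLUT4 has time to reach the surface. A usual starting point for the radiolabelled assay is 10 µM 2-deoxyglucose for five to ten minutes in glucose-free HEPES-buffered saline, followed by rapid ice-cold washes. If you're using a luminescent kit, follow its concentration instead. Run triplicate wells, include 10 µM cytochalasin B to measure nonspecific background, and normalise to protein.

Expect a much smaller effect than on your blots, as L6 myotubes typically increase uptake only about 1.5 to 2 fold. If you see less, look first at how well they have differentiated and whether basal uptake is high, since you already know the signal reaches AKT.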